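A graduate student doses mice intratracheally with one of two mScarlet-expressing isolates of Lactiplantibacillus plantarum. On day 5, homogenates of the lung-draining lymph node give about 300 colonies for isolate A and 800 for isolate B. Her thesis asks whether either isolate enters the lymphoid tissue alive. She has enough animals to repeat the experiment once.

**Question 1. What do her plates establish about entry?**

They leave it unresolved for both isolates. A dissected node brings along its capsule and lymphatic vessels, and washing or paring it rarely removes every bacterium held there. Up to roughly a thousand colonies can come from a node whose interior is nearly empty. This magnitude is poorly established across species, so she must determine where her own isolates sit.

**Question 2. How should she run the repeat?**

She should divide each group between plating and microscopy, since one node cannot serve both. Microscopy specimens keep their surrounding tissue and go through 4% paraformaldehyde and then 30% sucrose, for 24 hours apiece at 4°C. She freezes them in embedding medium, cuts longitudinal 10 µm sections at multiple depths, and applies B220, CD3 and DAPI in colors distinguishable from the reporter.

Her first counts guide sampling. Viewing a fraction f of a node holding N bacteria reveals about N × f, so a tenth of an isolate A node should show 30. The probability of missing them all is exp(−N × f) for random scatter and greater for clusters. Very low loads may require every section.

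The decisive step is to tile each section in full at around 40×, including its fringe, and classify all intact bacteria as belonging to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. She reports those numbers and the lymphoid fraction for every animal. Tissue from mice given nonfluorescent bacteria checks the signal, while colonies raised without selection check reporter stability.

**Question 3. How should she interpret the possible outcomes?**

An isolate that grows but appears only peripherally has drained without demonstrated entry, even if it gives more colonies. One that grows and appears intact in B-cell or T-cell zones has evidence of live delivery, though no single fluorescent cell is proven viable. Association with CD11c-stained cells would suggest, without proving, carriage by dendritic cells. Each conclusion holds only for day 5.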